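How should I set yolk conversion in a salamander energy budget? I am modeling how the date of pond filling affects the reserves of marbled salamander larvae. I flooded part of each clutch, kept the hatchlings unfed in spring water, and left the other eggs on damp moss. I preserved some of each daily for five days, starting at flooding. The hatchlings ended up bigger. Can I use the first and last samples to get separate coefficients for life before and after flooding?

Inspect the guts of both groups first, and fit your coefficients only to the days before anything foreign shows up. Larvae with working mouths may find things to swallow in water that looks clean. They can be full and passing feces in two days, when siblings on land still contain just yolk.

View each specimen's underside with a dissecting scope, cutting the belly open if needed, and note yolk, foreign matter and feces individually. Over the interval before ingestion, divide each clutch's dry tissue gain by its dry yolk loss for each treatment, keeping gut contents out of both weights.

Using day five blindly risks crediting food to yolk. If ingestion supplies a fraction f of the gain, your coefficient is too large by a factor of 1/(1 − f). A share of one fifth would inflate it by a quarter, and your model would overstate how far reserves go after flooding. Removing gut contents won't undo growth from earlier meals.

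The warning rests on limited observations in frogs, with no measured growth effect, so let your specimens show whether it applies.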